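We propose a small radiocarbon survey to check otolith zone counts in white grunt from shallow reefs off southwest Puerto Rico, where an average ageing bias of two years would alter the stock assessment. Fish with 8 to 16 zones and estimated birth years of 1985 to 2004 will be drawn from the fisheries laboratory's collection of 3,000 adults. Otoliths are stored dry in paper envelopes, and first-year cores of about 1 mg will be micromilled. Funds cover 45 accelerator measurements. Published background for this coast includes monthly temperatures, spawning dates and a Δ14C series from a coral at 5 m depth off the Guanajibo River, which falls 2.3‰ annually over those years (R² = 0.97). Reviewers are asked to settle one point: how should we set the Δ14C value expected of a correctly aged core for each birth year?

The easy course is to read each birth year's value from the coral, so let's see how accurate that must be. At 2.3‰ per year, a two-year ageing bias shifts Δ14C by only 4.6‰. Any steady difference of that size between coral and young grunts could create a bias or conceal one, however many cores we measured.

Dry storage should not alter aragonite, and 1 mg is workable for an accelerator. A core averages several months of growth, but spawning dates let us find its midpoint. Dietary carbon contributes to otoliths, though in shallow food webs it is mostly recent and should resemble the water.

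The coral's position is harder to dismiss. Rivers can deliver old carbon from rocks and soils, or recent carbon from vegetation, so water off the Guanajibo may differ from that in the grunts' nurseries. We don't know that it does, but the R² of 0.97 cannot reassure us, because a constant offset leaves the fit untouched. The steady decline supports using the slope, while the level needs its own anchor.

We cannot get that anchor from the test fish, since fitting it would absorb the very bias we seek. Newly caught juveniles would require extrapolating beyond the period, and the edges of old otoliths blend several years of adult habitat. Cores from the youngest archived adults are better. They represent the same life stage, and a small fish with two or three zones has little room for a two-year error. If we assume 5‰ scatter per core, 15 reference fish and 30 test fish give a standard error of about 1.6‰ on the difference, or 0.7 year, which is just adequate.

So we should set expected values from the coral's slope, evaluated at each core's midpoint, with the level fitted to about 15 identically milled cores from the youngest fish from the same reefs, born across 1985 to 2004. Before milling, we should confirm that the collection holds such fish, with lengths consistent with their low counts. I am fairly confident this calibration is worth a third of the budget, even though the offset may prove small.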